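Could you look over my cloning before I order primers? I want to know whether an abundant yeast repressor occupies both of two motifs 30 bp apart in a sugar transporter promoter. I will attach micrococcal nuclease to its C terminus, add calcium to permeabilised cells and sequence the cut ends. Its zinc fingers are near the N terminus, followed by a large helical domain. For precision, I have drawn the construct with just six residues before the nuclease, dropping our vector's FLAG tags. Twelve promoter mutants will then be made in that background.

Put the full linker back before you order. The nuclease is anchored at the protein's end, and your helical domain may hold that end well away from DNA. With six residues you could get no detectable cutting. If the end is instead a long flexible tail, trimming will probably change little. Neither case improves precision.

1. Use the established linker of about 33 residues, followed by mature MNase (residues 83–231). Keep the triple FLAG and cloning residues, since they provide reach.
2. Inspect what separates the fingers from each terminus. An N-terminal fusion is your more promising alternative, because switching ends can change which flanks are cut. Build the six-residue version only as a companion to the long one.
3. Before making the twelve mutants, run a calcium time course on a gel. A working fusion of an abundant factor should smear genomic DNA by about 2.5 minutes, when free nuclear MNase has barely started. Healthy growth and a full-length western band cannot establish this.
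4. For sequencing, sample between 10 and 60 seconds. Choose the best signal over background at known sites, probably at 30–40 seconds. Minutes of digestion add background and weak-motif sites.
5. At each base, multiply fragment-end counts by genome size divided by mapped fragments. Subtract the free MNase track, scaled the same way.
6. Average the corrected signal around strong, isolated motifs, all oriented alike. One site may be cut on one flank, on both, or also within a bipartite motif, so peaks do not equal sites. Compare your promoter with this profile, then mutate each motif separately and see which cuts disappear.

The linker evidence is limited to a few yeast factors, and poor reach is a likely but unproven explanation for failure. Some proteins tolerate short linkers, and your side-by-side gel will show whether yours still cuts.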